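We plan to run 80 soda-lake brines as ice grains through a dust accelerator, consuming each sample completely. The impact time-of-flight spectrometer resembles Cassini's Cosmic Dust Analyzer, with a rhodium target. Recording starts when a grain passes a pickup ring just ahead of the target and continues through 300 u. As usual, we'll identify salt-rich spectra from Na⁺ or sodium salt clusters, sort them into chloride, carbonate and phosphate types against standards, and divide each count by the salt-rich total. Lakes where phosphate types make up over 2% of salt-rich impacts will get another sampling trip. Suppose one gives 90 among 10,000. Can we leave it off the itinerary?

Ninety among 10,000 is 0.9%, with a 95% counting interval of roughly 0.7% to 1.1%. Exceeding 2% would take more than 200 phosphate types in that total, so the decision could be reversed only if more than half were being missed or misassigned.

The strongest route to such a loss would be selective recording. If acquisition depended on a strong early ion signal, phosphate grains with poor ion yields could go unrecorded while chloride grains filled the denominator. Here, however, the pickup ring starts recording before impact, regardless of which ions form. The ring does require a charged grain, but so does electrostatic acceleration, and nothing stated suggests a twofold bias against phosphate among salty grains from one brine.

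The diagnostic peaks could also fall outside the record, but the main sodium phosphate clusters, Na₂PO₃⁺, Na₃HPO₄⁺ and Na₄PO₄⁺, lie at 125, 165 and 187 u. All are within range and clear of the rhodium monomer and dimer at 103 and 206 u. Soda-lake phosphate grains are sodium-rich, so they will also pass the same salt-rich test as the other types.

Minor phosphate may go unnoticed in grains dominated by carbonate or chloride. That would matter for estimating bulk concentration, but the rule concerns the frequency of phosphate-type spectra, which is what sorting against standards measures. Consuming the sample prevents a rerun, although a result this far below the threshold does not call for one.

The risk of wrongly excluding this lake under the stated rule is small, and it can be left off the itinerary.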